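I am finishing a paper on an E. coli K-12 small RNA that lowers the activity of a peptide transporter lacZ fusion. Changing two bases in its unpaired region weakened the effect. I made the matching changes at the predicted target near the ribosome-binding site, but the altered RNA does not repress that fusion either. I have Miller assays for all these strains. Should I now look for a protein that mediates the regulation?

Treat the result as inconclusive for now. Those two bases may pair at a second position in the mRNA, in which case you broke two contacts and mended one.

Scan the full leader and early coding sequence against the 10–15 nucleotides surrounding your mutation. Allow wobble pairs, mask the known hit and keep weak matches, including upstream ones. If another candidate appears, draw its duplex and compensate it, both alone and alongside your existing changes. Preserve the Shine-Dalgarno core, start codon and folding.

Assay all four fusions, including wild type, with empty vector and each small RNA. For each fusion, divide Miller units with vector by units with small RNA. If only the combined fusion switches its preference to the altered RNA, both sites contribute. Check that preference by gel shift. Do not discard a site merely because wild-type RNA still represses its single mutant.

Nobody knows how often joint repair is needed. If you find no other site, or joint repair fails, consider an intermediary, along with misfolding or a wrong prediction.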